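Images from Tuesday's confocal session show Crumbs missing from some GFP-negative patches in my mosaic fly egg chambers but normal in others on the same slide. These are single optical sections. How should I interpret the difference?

My first suspicions are the focal plane and dissection damage. Crumbs occupies a thin apical band in a curved epithelium, so a single section can miss it or pick up signal from adjacent cells. I wouldn't interpret the difference biologically until you have checked these possibilities in order.

1. The section may be misleading. Reimage both kinds of patch as stacks at about 0.5 µm steps. Real loss persists through the whole apical surface while adjacent GFP-positive cells retain signal.
2. Some patches may not be clones. Out-of-plane nuclei can look GFP-negative, and damaged cells can lose both GFP and Crumbs while looking healthy, so your real clones could be those with normal Crumbs. Look for a brighter twin spot nearby, ignoring the naturally bright polar and stalk cells. Suspect patches with residual GFP or dimmed adjacent nurse cells. Exclude those with condensed DNA, though normal DAPI staining doesn't rule out damage.
3. The clones may differ in age. Small, recent clones can retain protein made before recombination. If loss tracks with larger size, dissect a couple of days later after induction.
4. The effect may depend on stage or position. Compare similarly sized clones at the same stage, separating terminal from main-body cells.

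Start with Tuesday's slide, which should still be usable if kept cold and dark. Where the germline touches the clone, its own Crumbs can mask follicle cell loss, so examine the junctions between mutant cells. Next time, separate ovarioles gently with needles, pipette only after fixation with 1000 µl tips, and check for false patches in identically handled flies lacking FLP. If matched, genuine clones still differ, report partial penetrance with the fraction affected.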